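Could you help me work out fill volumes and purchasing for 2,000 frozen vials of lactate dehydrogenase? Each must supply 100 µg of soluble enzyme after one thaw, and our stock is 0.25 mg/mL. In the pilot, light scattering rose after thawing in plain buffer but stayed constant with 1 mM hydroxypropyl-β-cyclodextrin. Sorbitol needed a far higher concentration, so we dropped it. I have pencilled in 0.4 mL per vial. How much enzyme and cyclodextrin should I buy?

Scattering after a thaw mostly reflects the largest aggregates, so it can stay constant when nearly all the enzyme has precipitated and the particles have simply ceased growing. Your 0.4 mL assumes complete recovery, which you have not measured. Some proteins benefit from very little cyclodextrin, whereas others require tens of millimolar. Hold the order until you have done the following.

1. Freeze pilot vials with cyclodextrin from 0.1 to about 100 mM. Reinstate sorbitol, up to a few hundred millimolar, because it may preserve solubility better than its traces suggest.
2. Thaw and centrifuge them, remembering that a benchtop spin can miss smaller aggregates. Calculate the loss as f = 1 − A/A₀ from the protein absorbances of the supernatant (A) and a never-frozen control (A₀).
3. Select a formulation with f at zero, then confirm folding by circular dichroism and test activity.
4. Set the fill to 0.4 mL/(1 − f).

Before handling overage, you need 200 mg/(1 − f) of enzyme, so losing half would double the purchase. For the additive, multiply the selected concentration by the total fill volume.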